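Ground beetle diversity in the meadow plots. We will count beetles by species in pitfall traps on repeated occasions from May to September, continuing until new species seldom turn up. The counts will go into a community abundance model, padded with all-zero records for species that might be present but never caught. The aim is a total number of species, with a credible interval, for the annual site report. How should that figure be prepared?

1. Calculate R-hat for richness itself. In simulated occupancy data fitted in JAGS with a Beta(0.001, 1) inclusion prior, nearly complete surveys give the worst values. Our abundance model differs, but thorough trapping is a reason to check it.

2. If R-hat stays above 1.1, add a chain with every augmented species initially included, alongside chains with them excluded. Keep the burn-in equal. This can expose dependence on starting values, which merely extending the run could leave hidden.

3. Tabulate richness for each chain, because pooling conceals chains that sit at different totals.

4. Check the community-level abundance and detection parameters on their own. This shows whether the trouble extends beyond richness.

5. Report the richness distribution and its R-hat if those parameters converge and all chains stay near the number caught, apart from short excursions. Agreement across starts is what supports the interval.

6. Otherwise, withhold the interval and describe any sticking, since the spread may reflect the sampler. Summing out the inclusion indicators is worth attempting, although its benefit is not established. If the report can do without a total, refit using only the beetle species caught.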